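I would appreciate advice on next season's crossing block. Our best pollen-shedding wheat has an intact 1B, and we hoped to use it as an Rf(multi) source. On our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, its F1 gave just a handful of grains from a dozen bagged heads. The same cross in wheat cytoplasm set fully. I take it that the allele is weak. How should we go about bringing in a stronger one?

You may already have the allele you need. Wheats with nearly sterile testcrosses can restore at the ordinary level in BC1 without gaining a second copy. Full set in wheat cytoplasm does not trace your problem to 1BS, either. Spend one backcross on the question before spending years on replacement.

Next season, regrow the kotschyi F1 and dust it with pollen from the 1RS.1BL maintainer. Screen about forty seedlings with markers to get about twenty that are 1B + 1RS.1BL. Raise these with your tester, wheat-cytoplasm checks and a proven restorer in single dose, then count seeds per spikelet on each plant's bagged heads.

Should they equal the single-dose check, at two or so, your allele is functional. I expect that, though the supporting evidence is modest. Should they fail, continue backcrossing and bring in a different tester before giving up on it.

Do not rely on F2 ratios from your handful of grains, because restorer-bearing pollen outcompetes the rest. Finally, test this male on each intended female, since a working allele does not guarantee a fertile hybrid.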